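How can a reproducible assay miss the very thing it was set up to find?

In kidney tubule chips, injury is often judged by a protein called KIM-1 in the outflow. Some compounds kill cells without raising it, even though a control toxicant does. Cells must make and shed the protein, and these compounds possibly interfere with shedding.

In bacterial containment tests, mutants that no longer need a supplied cell-wall ingredient are counted as colonies. Standard agar can miss many, probably because their fragile walls rupture first. Replicate plates may agree closely while all reading too low.

Each signal depends on something beyond the event of interest.

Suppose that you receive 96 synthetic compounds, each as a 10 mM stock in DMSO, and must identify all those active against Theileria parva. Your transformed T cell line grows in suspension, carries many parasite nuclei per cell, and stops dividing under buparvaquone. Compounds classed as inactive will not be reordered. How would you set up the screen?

The easiest thing to observe is again a consequence that the desired event may not always produce. Match the parts of a viability screen to the earlier cases:

- **The real event** is parasite depletion, like kidney cell death or bacterial escape.
- **The added requirement** is host arrest, like shedding or colony formation.
- **The false comfort** is a strong buparvaquone response, like the control toxicant or the agreeing plates.

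You should therefore suspect that viability would undercount active compounds. In Theileria the miss can be complete: a compound can rival buparvaquone in lowering load without altering several days of host growth. Leftover parasites may sustain the cells, and how common such compounds are is unknown.

Base every verdict on the parasite. Treat at 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone controls. Using DAPI and a parasite nuclear marker, count parasite nuclei in at least 50 cells per condition in three experiments. Accept compounds that fall, for example, three standard deviations below vehicle. Class those with normal host counts as host-sparing hits, and test the other hits for toxicity on uninfected cells.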